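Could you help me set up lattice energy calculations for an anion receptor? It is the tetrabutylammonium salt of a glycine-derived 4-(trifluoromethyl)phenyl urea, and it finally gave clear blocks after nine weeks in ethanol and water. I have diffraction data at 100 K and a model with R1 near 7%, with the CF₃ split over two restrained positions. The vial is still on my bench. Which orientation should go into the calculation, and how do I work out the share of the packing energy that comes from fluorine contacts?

First check that those atoms are fluorine. During weeks in aqueous ethanol, an aryl CF₃ in such a salt can become COOH. Split, restrained fluorines can hide the ten surplus electrons, and you would calculate energies for the wrong compound. Evidence for this reaction is limited, so test your own vial.

1. Run high-resolution negative electrospray mass spectra of the mother liquor, washed crystals and original solid. Conversion lowers the mass by 23.998 Da.
2. Delete the fluorines, refine, and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl. Three peaks about 106° apart, or a ring, indicate CF₃.
3. For carboxyl, refine two unrestrained oxygens. Expect bonds of 1.21 and 1.31 Å for an acid, or 1.25 Å each for a carboxylate. Locate any proton, recount the cations and correct the formula.

If the group has converted, calculate the packing of this different compound, including any O···O hydrogen bonds near 2.5–2.7 Å. If fluorine is confirmed, run each orientation separately.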